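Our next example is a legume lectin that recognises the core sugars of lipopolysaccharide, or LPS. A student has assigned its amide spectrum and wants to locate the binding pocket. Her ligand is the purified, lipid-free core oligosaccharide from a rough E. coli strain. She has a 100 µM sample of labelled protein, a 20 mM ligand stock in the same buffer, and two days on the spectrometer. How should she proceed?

Most of you would add the ligand in molar steps and follow the peaks, and here that is right. With intact rough LPS, the lipid A chains drive aggregation, leaving so little accessible that a real binder can look inactive. That is when you start with smooth LPS, whose O-antigen improves dispersal. But her ligand has no lipid. It is a soluble sugar, so what she adds is available to bind. She should titrate towards saturation, map the moving peaks onto the structure, and fit the binding curve as usual.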